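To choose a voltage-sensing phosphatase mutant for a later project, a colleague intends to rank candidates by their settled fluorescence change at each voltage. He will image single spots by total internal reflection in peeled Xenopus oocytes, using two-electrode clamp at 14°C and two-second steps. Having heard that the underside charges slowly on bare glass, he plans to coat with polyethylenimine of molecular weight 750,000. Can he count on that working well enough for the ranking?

Yes, he can rely on it for this protocol. The coating works with these cells, this polymer size and this temperature, and two seconds lies within the workable range of about 0.6 to 3 seconds. The underside follows voltage much faster, while spots consistent with single molecules and small clusters remain visible. On bare glass, he would risk scoring fluorescence while the membrane was still charging and carrying that error into his choice.

He should cover freshly dried, thoroughly cleaned glass with about 8.6 mg/mL polymer in recording saline for 30 minutes. After extensive rinsing, he should leave the chamber filled and lower the peeled oocyte into it. As part of the normal analysis, he should confirm that each mutant's averaged spot traces reproduce its macroscopic response.

The assurance does not extend to submillisecond clamping. A later ranking by fast response time would need di-8-ANEPPS recordings showing that the underside charges several times faster than the proteins respond.

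The present ranking uses settled levels, so he should coat the coverslips and proceed.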